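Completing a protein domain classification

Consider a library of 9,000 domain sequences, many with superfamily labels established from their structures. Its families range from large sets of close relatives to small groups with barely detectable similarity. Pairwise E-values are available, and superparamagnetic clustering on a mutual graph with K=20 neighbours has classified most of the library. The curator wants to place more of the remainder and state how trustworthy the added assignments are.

Most people would first rerun everything with a much larger K and ascribe any extra errors to the remote sequences brought in. Yet established clusters acquire edges too. Their members can contribute more than half of the added errors, while most newcomers are placed correctly. Support for this breakdown is narrow, so measure it by dividing sequences into those clustered in both runs, those gained and those lost:

Error change = change among shared + errors among gained − former errors among lost.

The remedy is to secure tight families before admitting distant links. Retain pairs with E no greater than 0.1, set d = −1/log10(E), and begin at K=2. Scan temperature from near zero to complete melting in increments of 0.01, with 20 spin states and 200 iterations per increment, carrying the configuration forward. Join neighbours with spin correlation above 0.5, and verify that smaller increments make little difference.

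Across all temperatures, identify the leaves, which are clusters that melt without yielding two or more subclusters of at least three members. Freeze these assignments and substitute for each leaf the member with the least total distance to its fellows. Cluster these representatives with all unassigned domains at K=6, then repeat the cycle at 20, 64 and all neighbours. A representative is always scored by its earliest assignment.

Evaluate each round on clusters containing four or more annotated domains, labelling each with the annotation that at least half of those domains share. From the true positives, false positives and false negatives, compute error as (FP+FN)/(TP+FN). Compare error and coverage against fixed-K runs, and state sensitivity both including and excluding unclustered domains as misses. End the series when the additions are no longer accurate enough.

A coverage gain of several percent is a reasonable expectation. Freezing also locks in early mistakes, and a single K may be adequate when families are similarly dense.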